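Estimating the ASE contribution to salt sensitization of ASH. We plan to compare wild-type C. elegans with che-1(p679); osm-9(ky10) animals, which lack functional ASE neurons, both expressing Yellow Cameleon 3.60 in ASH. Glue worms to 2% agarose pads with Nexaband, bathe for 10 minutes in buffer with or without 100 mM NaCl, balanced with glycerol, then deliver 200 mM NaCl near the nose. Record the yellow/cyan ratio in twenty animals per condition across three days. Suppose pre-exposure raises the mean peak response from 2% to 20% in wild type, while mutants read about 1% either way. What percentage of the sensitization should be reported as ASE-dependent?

The obvious reading is that pre-exposure adds 18 percentage points in wild type and none in the mutant, making the sensitization 100% ASE-dependent.

That calculation requires the mutant's ASH to be capable of responding, however, and this strain carries two defects. The che-1 mutation removes ASE function, but osm-9 encodes a TRPV channel subunit that ASH itself needs to respond to high salt and other noxious stimuli. Animals carrying osm-9(ky10) should give nearly flat ASH traces whether or not ASE is present. A reading of about 1% in both conditions is therefore what we would expect if ASE supplied all of the sensitization, some of it or none. More animals would not separate those possibilities.

The informative comparison is wild type against che-1(p679) alone, or against ASE-ablated animals with intact osm-9, using a strong osmotic stimulus to confirm that ASH still responds. The increase after pre-exposure can then be compared between strains.

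No ASE-dependent percentage should be reported from the present design. It shows sensitization in wild type, but the double mutant leaves ASE's share undetermined.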